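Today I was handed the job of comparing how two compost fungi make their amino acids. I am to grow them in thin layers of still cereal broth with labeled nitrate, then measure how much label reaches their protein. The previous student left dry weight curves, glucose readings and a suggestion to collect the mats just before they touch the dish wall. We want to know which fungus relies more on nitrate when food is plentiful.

I need evidence that food really is plentiful. A mat covering a fifth of the surface may already have taken half the free amino acids, and rising weight or leftover glucose would not reveal exhaustion. That size guide comes from oomycetes, so I will calibrate each fungus over 10–80% coverage. I will filter and deproteinize the broth, measure its amino acids, and divide by the uninoculated value. Then I will harvest with at least half remaining, at similar levels for both, and verify every dish. Otherwise I could mistake hunger for a preference for nitrate.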